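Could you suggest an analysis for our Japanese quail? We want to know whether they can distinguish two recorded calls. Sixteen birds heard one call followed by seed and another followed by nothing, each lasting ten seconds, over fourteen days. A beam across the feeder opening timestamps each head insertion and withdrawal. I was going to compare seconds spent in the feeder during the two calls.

Feeder time will overlook any quail that shows recognition by arriving promptly or bobbing in repeatedly. Report time, insertions and reversed latency (ten seconds minus first insertion latency), giving inactive trials zeros.

Then add a combined score. Pool one bird's trials across calls and days, standardize the three columns, and extract the first principal component, signed so that higher means more approach. Repeat for every bird, so each gets its own weights, and compare scores between calls. This approach comes from rodents, so check each bird's component against its clearest raw curve.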